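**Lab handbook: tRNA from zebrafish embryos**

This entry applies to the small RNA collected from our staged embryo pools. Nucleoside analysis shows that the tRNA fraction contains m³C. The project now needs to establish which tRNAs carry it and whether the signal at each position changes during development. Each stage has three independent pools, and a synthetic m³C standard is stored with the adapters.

The usual instinct is to pick an error-prone or m¹A-adapted HIV enzyme, but neither trait reliably predicts performance at m³C.

1. Add the standard before 3′ adapter ligation, so that it undergoes the same handling.
2. Incubate two-thirds with AlkB D135S at 25 °C for two hours, leaving untreated replicates. Genetic variants in our fish also cause mismatches, but those survive demethylation.
3. **Use ProtoScript II in its own buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for one hour.** Its M-MuLV origin does not prevent efficient, strongly mutagenic bypass of m³C. Follow with 16 hours at 35 °C, though the gain is unverified.
4. Ligate the second adapter to the cDNA, because stopped copies would otherwise vanish.
5. On the standard, divide mutated read-through reads by all arrivals at the site, including stops. Use this to check alternatives, since evidence across sequences and buffers is sparse.
6. Initially require 20 reads, 20% non-C calls and a 50% reduction after AlkB to exclude noise. Confirm new sites separately.
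7. Report stage differences as relative, because the rates are uncalibrated.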